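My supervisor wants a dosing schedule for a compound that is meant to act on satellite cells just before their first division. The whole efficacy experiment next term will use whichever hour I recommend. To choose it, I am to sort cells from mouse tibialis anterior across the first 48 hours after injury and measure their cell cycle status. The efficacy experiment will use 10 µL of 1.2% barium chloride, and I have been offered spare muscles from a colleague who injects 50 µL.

A schedule built on those spare muscles could deliver the compound after the division it is supposed to precede. A 50 µL injury depletes satellite cells severely and makes the remainder divide later than after 10 µL, which already halves their number. Similar healing afterwards does not make the early clocks interchangeable.

The lag is not known in hours, so I cannot subtract it. I will run my own closely spaced time course with 10 µL, record absolute counts against uninjured controls, and set the dosing hour from that curve.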